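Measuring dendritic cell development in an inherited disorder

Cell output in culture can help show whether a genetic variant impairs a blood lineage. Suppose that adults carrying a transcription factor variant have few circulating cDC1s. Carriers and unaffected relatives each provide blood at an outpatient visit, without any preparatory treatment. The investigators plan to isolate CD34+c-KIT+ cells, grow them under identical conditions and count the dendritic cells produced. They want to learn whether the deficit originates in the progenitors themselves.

A developmental defect is interpretable only if control cells thrive. Progenitors from untreated adults can stagnate during feeder-free expansion and remain sparse on OP9/OP9-hDLL1, so borrowing a cord blood protocol may make both groups look defective.

Instead, establish a layer of irradiated human bone marrow mesenchymal stromal cells and OP9-hDLL1 a day early, using 2,250 and 750 cells per well respectively. Place 1,000 newly isolated progenitors directly on it. Include FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Renew half the medium and cytokines every six to seven days, and collect both groups on the same day, between 14 and 21.

Healthy cells should multiply on the order of a hundredfold, about ten times their yield with mouse stroma alone. Record total live cells and XCR1+CLEC9A+ cells per progenitor separately, to help distinguish weak growth from blocked differentiation.

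The evidence is narrow, concerns healthy donors and is not consistent across laboratories. Test both feeder mixtures on control blood before committing patient samples.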